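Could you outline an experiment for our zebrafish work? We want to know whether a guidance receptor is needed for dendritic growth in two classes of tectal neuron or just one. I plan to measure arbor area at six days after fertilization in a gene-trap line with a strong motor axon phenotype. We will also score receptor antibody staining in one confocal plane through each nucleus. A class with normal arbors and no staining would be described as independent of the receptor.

Your claim of independence would rest on a trap whose only credential is a phenotype in different cells. For Sema6a in mouse retina, that is misleading: the LacZ trap damages ON starburst cells and seems to spare OFF cells, while deletion takes away nearly half the OFF arbor area. Some surviving function is the suspected cause. Whether your fish allele behaves similarly is unknown, so validate it as follows.

1. Obtain or make a germline deletion. Start now, because this is the slowest and most important step. Outcross carriers to the trap's background strain, then intercross them.
2. Verify protein loss in homozygotes by western blot, with a validated antibody or tag and a positive control.
3. Raise wild types, trap homozygotes and deletion homozygotes under the same conditions. Label them identically and measure both neuronal classes at six days, blind to genotype.
4. Replace the single optical plane with a stack through the whole cell. Include the side where the dendrites arise. In starburst cells, even tagged protein can be undetectable centrally and visible nearer the dendrites.
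5. Recheck any unstained class at several stages of arbor growth, using a tagged allele or single-cell RNA sequencing. Accept negative staining if it covers whole cells at those stages, uses a knockout-validated antibody and agrees with the RNA.
6. Use RT-qPCR if you want to look for remaining normal transcript. Finding none does not validate the trap, because a fusion protein could still work.

Let the three-genotype comparison choose your allele. If both mutants are equally defective, either will serve. If a class looks normal in both, report no arbor defect under those conditions. If the deletion produces a stronger defect, switch to it and draw your conclusions from those fish.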